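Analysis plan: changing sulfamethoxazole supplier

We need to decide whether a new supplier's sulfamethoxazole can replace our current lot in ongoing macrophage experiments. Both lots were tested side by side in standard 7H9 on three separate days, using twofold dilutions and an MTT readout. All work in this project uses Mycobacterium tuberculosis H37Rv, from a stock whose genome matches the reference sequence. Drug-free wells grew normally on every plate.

Standard broth can understate intracellular sulfonamide activity when a strain has defective MetH, as CDC1551 does, because host vitamin B12 can repress the remaining methionine synthase, MetE, and trap folate. Our H37Rv has intact MetH and keeps recycling folate when B12 is present, so the existing plates answer the question without additional media.

For each day, we will divide the new lot's MIC by the current lot's MIC. We will accept the replacement if all three ratios lie between 0.5 and 2. Otherwise, we will repeat the comparison with freshly prepared solutions.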